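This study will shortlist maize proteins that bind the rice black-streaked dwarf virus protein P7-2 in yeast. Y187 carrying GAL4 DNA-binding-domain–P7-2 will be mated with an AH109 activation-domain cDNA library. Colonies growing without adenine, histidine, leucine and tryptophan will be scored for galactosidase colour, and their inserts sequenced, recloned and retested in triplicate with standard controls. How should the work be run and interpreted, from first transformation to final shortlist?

I'll start with the bait, which must be made and reach the nucleus. I'd transform Y187 with sequence-verified BD–P7-2, select without tryptophan, and check expression by western blot and growth against empty vector. Could it activate the reporters alone? That would flood the screen, but I have no particular reason to expect it, and mating with AH109 carrying empty prey vector settles it beforehand.

Next I follow the maize inserts. Some are out of frame, and others are lost because their cells never mate. I'd mate for about 20–24 hours and count diploids on medium lacking leucine and tryptophan, aiming for several million and roughly threefold library coverage. Membrane proteins, weak binders and partners needing plant modifications may still be left behind, which shortens the list without invalidating it.

Survivors go onto quadruple dropout at 30 °C for about three to eight days. I'd restreak them and score blue colour with X-α-gal for secreted MEL1 activity, or an X-gal filter lift for lacZ. A colony could carry a passenger plasmid or a self-activating prey, but recloning and controlled retesting remove those. I'd rescue plasmids in E. coli, sequence them, check reading frames and group duplicates by gene. Each fresh clone then meets P7-2, empty bait and lamin, alongside p53 with T antigen as the positive control.

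I'd run the screen as planned and shortlist preys giving growth and colour only with P7-2 in all three retests, ranking independent overlapping clones highest. These are P7-2 interactors in yeast, with binding in maize left for co-immunoprecipitation to establish.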